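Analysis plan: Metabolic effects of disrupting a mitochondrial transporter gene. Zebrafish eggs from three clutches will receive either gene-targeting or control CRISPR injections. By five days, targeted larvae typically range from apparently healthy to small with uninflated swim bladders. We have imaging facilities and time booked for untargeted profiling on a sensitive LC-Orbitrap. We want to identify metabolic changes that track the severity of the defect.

**Sampling unit.** Each replicate will be one photographed and graded larva. A tube of several would blend the severities we intend to compare, and sensitive instruments can recover about as many usable features from one animal as from ten. We will analyze 8–12 per condition from each clutch, spanning the grades.

**Feasibility.** Equal coverage has not held in every laboratory. We will first compare one, two and ten larvae on our Orbitrap, and adopt pools only if individuals clearly lose filtered features or required metabolites.

**Preparation.** Freeze-dried larvae will be milled in 500 µL of 80% isopropanol and centrifuged. Spare controls will supply a pooled reference at one larva equivalent. Every batch will contain blanks, five reference aliquots and a 50–200% dilution series.

**Processing.** Retained features must have a reference median at least 2.5 times the blank median, rise with concentration and be reproducibly detected. Intensities will be divided by the batch reference median, then by the same-clutch control median.

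**Interpretation.** We will label principal component scores by grade and report relationships as associations.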